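Dear student,

Looking at a mouse testis a week after inducing deletion of a gene that sperm precursors need, you might decide that the deletion had barely worked. Yet the protein can disappear within days. The deficient cells then die, probably without replacement, leaving you mostly those that escaped.

You could be similarly unfair to a sooty mangabey. Its stimulated blood cells make interferon in a short burst, and staining detects only what is trapped inside after secretion is blocked. Block late, and the monkey seems hardly to respond. In both cases, the evidence leaves before anyone collects it. This brings me to your plan.

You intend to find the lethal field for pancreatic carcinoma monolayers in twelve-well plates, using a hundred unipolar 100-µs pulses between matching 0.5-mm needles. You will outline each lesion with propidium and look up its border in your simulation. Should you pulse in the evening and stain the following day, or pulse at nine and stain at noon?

The longer wait gives your evidence time to leave as well. Dead cells can float off, much as the deficient precursors drop out of the testis, and survivors probably fill the space. Like the interferon response, the kill would look smaller than it was. A smaller lesion ends nearer the needle, where the field is stronger, so you would overstate the threshold.

Stain at noon. The useful window is about 2–4 hours, since staining within minutes also marks cells that would reseal. Not every laboratory finds the same behaviour, so stain spare wells out to 24 hours and see when your lesions are largest after resealing.

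Neither animal could warn you about your needles. Trains of pulses this long can wrap a thin cathode in bubbles, shifting the field unpredictably at both electrodes. Try a 1.2-mm cathode, centred 2.2 mm from your thin anode, and update the simulation. Confirm that your strongest train makes no visible gas, and take your radii from the anode.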